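Dear student,

A small weighted basket looks quite sufficient to hold a microneedle patch in skin while a drug solution sits above it. Yet the patch can lift out, and its needles, which need the skin's water to swell, deliver nothing. One blames the drug, having assumed that whatever was attached at the outset stayed attached.

I thought of this while reading your proposal.

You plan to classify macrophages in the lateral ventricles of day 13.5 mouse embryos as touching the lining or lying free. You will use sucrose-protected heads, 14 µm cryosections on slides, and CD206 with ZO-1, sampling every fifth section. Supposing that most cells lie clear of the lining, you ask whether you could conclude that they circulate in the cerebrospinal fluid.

You would be judging a delicate contact only after it had been soaked and handled. Such contacts can break along the way, and the final picture doesn't say when they broke. Your macrophage is the patch, and the lining is the skin. The error runs towards too few attached cells and too many free ones, which is exactly the result you would be interpreting. In living embryos, most of these cells adhere.

So you could not draw that conclusion. Slide-mounted cryosections detach these macrophages and heap them on the glass, although the responsible step is uncertain. A patch can be secured with a clamped grid, and your nearest equivalent is gel. Embed brains in agarose with the ventricles unopened, take 500 µm vibratome slices, and gently re-embed each before immunostaining. Cells then remain much as they are in vivo, in both number and place. Collect stacks away from the cut faces, and record attached and unattached cells separately there.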